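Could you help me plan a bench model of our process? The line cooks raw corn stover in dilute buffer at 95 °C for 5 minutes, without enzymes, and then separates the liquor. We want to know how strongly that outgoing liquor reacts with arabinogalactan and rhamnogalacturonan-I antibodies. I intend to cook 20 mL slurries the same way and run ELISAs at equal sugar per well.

Most people would simply copy the cook at the bench, and here that is correct. Such heating does substantially lower both signals in liquid from raw stover, which misleads anyone who wants to know what was soluble before the tubes were heated. Your target is the liquor after cooking, so any reduction belongs in the result. An unheated extract would represent a different liquid. Cook replicate slurries for 5 minutes at 95 °C, separate the liquor as the line does, and profile it at equal sugar as planned.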